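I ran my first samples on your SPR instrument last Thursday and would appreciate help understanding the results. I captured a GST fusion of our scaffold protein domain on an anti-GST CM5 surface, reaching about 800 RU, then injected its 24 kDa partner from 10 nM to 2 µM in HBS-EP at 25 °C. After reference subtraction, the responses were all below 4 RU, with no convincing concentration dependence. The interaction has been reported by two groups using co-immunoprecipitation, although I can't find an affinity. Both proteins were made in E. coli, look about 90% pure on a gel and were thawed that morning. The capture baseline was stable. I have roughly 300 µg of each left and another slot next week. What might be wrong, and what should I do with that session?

My leading suspicion is that the bacterial proteins lack something needed for binding, or that the affinity is too weak for 2 µM. Assuming a 40 kDa fusion, your theoretical maximum is about 480 RU, so 4 RU is under 1% occupancy. With a fully active surface, that would imply a KD above roughly 200 µM.

- A modification or component may be missing. Co-IP can reflect phosphorylation, a bridging protein or regions outside your domain. Check both papers, then consider a phosphopeptide, longer construct or mammalian protein.
- One protein may be misfolded or obstructed. Check both by size exclusion or thermal shift, and reverse the orientation to address obstruction.
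- Binding may be very weak, which needs higher concentrations.

Before the session, inspect the unsubtracted curves, since binding to both channels can cancel out. Then start with a known ligand of the domain, if available, to test surface activity. Use GST alone as the reference and inject buffer-exchanged partner up to 30 µM. A twofold series starting from 200 µL uses about 145 µg. Finally, amine couple the partner and inject the fusion, with GST as a control, remembering that GST dimerization inflates apparent affinity.

If the positive control binds but both orientations are blank, try a GST pull-down from cell lysate before booking more SPR.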